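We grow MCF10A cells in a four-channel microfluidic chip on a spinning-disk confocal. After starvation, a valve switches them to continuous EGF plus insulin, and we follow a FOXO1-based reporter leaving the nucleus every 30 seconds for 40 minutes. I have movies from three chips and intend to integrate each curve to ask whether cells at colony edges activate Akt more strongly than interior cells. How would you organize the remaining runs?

Extend the runs to six hours, imaging less often. Your movies end before the reporter becomes Akt-specific, which takes about an hour with these cells and growth factors. Precise switching and fast imaging cannot separate Akt from the other causes of early export, so those integrals would tend to overstate it.

Leave one channel unstimulated. Stimulate the others after pretreatment with vehicle, MK2206 or ipatasertib, keeping each drug in the flow at its lowest fully effective concentration. The drug channels should show a temporary rise and then settle low.

At each frame, divide each drug channel's median change in cytoplasmic-to-nuclear ratio by the vehicle channel's change. Open your scoring window when both quotients remain near zero. Plan on 90-360 minutes, but verify this on the chip.

Compare edge and interior cells using their window medians minus their medians over the 45 minutes before switching. Lower the stimulus if traces bunch at a ceiling. For differences within the first 40 minutes, fix a chip and stain for phospho-Akt.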